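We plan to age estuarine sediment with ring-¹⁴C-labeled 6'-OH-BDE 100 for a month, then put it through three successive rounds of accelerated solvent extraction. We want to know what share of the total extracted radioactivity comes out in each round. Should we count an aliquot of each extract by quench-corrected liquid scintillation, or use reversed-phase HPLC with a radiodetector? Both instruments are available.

You're exposing a susceptible compound to energetic conditions, which can leave it with a different structure by the time you measure it. Crystallographers can find that a ligand's oxygen has moved from nitrogen to carbon, probably under the X-ray beam. Your own compound partly converts to an earlier-eluting isomer, especially with this extraction, which is why isotope dilution by LC-MS/MS needs parent and product summed in both channels.

To mislead you, though, the change must move material out of the category being counted. Your category is all the radioactivity in an extract, and the ring carbons count equally in either isomer. Conversion may well happen, but each round's share will still be measured correctly. Chromatography would add work and separate things you'd only total again. Use scintillation counting, scale each aliquot to its extract volume, and divide by the total for the three rounds.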